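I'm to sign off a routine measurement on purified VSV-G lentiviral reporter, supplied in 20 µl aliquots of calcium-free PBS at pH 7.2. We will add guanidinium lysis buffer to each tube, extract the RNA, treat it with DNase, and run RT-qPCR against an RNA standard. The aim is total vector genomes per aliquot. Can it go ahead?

This is a count of units that can stick together, and such counts fall short whenever a group yields just one signal. Candida cells that stay attached after division, for instance, give one colony per clump. The virions may well be clumped. With little serum per virion, this vector forms clusters that put the main light scattering peak near 400-500 nm, and it takes a higher serum-to-virus ratio to disperse them.

But the error requires the group to be intact when it is counted. We lyse the entire aliquot, with no filtering or subsampling beforehand. Ten virions release the same RNA whether they were together or apart, so clustering can't change the total. I'll approve the plan with its usual standards and controls, and add no dispersal step.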